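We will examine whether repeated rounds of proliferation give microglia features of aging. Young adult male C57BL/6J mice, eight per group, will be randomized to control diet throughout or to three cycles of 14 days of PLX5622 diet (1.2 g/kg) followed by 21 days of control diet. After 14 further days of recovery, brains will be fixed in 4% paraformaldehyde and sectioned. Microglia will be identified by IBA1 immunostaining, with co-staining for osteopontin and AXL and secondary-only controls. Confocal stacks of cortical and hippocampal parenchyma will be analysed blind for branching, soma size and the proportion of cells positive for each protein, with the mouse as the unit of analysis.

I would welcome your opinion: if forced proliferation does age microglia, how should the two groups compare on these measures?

If forced proliferation ages microglia, the cycled mice should have cells with shorter processes, fewer branch points and larger somata, and a higher proportion positive for osteopontin and AXL. Young controls should have finely ramified cells with little of either protein. Expect a shift in average morphology and an enlarged minority of positive cells, possibly differing in size between cortex and hippocampus.

IBA1 also labels macrophages, which are less branched and can express both proteins, so a change in cell identity could imitate this result. For that to happen, macrophages would have to make up a substantial share of the scored cells in the treated group. Border-associated macrophages occupy the meninges, choroid plexus and perivascular spaces, and the few alongside vessels in a parenchymal stack are recognisable by their elongated shape. Substantial monocyte engraftment generally needs irradiation, barrier damage or resident cells that cannot repopulate. Here the mice are otherwise untreated, and each withdrawal of PLX5622 allows surviving microglia to divide and rapidly refill the tissue. The 35 days since the last dose also allow the transient, poorly branched state of early repopulation to resolve.

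The straightforward reading therefore holds, and parenchymal IBA1 cells can reasonably be scored as microglia. Reduced branching, larger somata and more osteopontin-positive and AXL-positive cells, compared across the eight mice per group, would support the conclusion that repeated depletion and repopulation gives microglia features of aging.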